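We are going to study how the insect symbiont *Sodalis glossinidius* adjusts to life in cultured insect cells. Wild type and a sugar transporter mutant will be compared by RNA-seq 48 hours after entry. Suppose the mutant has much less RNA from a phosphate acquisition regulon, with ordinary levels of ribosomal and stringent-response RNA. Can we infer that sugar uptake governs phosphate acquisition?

Begin with what it takes to express an inducible gene. A cell must receive the appropriate signal, and it must be able to act on it. As a simple bookkeeping model, write expression above baseline as E = S × C, where S is the gene's own regulatory input and C is the general capacity for induction.

Dividing mutant (m) by wild type (w) gives:

Em/Ew = (Sm/Sw) × (Cm/Cw).

Sequencing supplies the left side. A regulatory claim concerns the first factor on the right, so it requires knowledge of the second.

It is tempting to set that second factor to one because ribosomal and stringent-response RNAs agree. Yet those RNAs can remain at wild-type levels in an intracellular uptake mutant that has broadly stopped inducing genes. This has not been established for insect symbionts, but it is reason to measure capacity directly.

To do that, we need a gene whose input we supply ourselves. Hence we give both strains the same inducible fluorescent reporter, unrelated to sugar or phosphate, and verify it in culture.

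Capacity can depend on place, so the inducer must be applied while the bacteria are inside the insect cells. It can also change with time, so the decisive measurement belongs at 48 hours. Another, in separate wells soon after entry, establishes that the mutant could respond there initially.

For each strain and time, run inducer and vehicle for equal periods, stain all bacteria, and compute:

F = reporter-positive bacteria / all stained bacteria.

A response means that F with inducer clearly exceeds F with vehicle. Compare its size with wild type at that time. Dead cells can enter the denominator, so plate companion wells to follow survival.

Three decisions follow. Without a wild-type response, or without any mutant response, troubleshoot. If only the mutant's response vanishes between entry and 48 hours, treat the defect as one of general capacity. If both respond at 48 hours, turn to S and investigate phosphate regulation or the bacteria's immediate surroundings.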